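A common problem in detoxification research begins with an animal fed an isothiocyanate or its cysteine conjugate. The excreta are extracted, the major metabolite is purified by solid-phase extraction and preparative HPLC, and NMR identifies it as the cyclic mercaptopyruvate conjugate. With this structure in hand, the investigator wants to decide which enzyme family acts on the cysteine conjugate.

Isolating this compound does not establish transamination. It can form spontaneously during purification from a 4-amino analogue that retains the cysteine nitrogen. First examine fresh crude extract by reversed-phase LC-MS, seeking an earlier peak 0.984 Da lighter. Then feed conjugate made with [¹³C₃,¹⁵N]cysteine. If the lighter compound gains four daltons, it has kept the nitrogen, so prioritize enzymes that oxidize amino groups. Pursue aminotransferases if it is absent from fresh samples and short incubations and turnover requires a keto acid. The evidence covers only sulforaphane in one beetle species, and both routes could coexist.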